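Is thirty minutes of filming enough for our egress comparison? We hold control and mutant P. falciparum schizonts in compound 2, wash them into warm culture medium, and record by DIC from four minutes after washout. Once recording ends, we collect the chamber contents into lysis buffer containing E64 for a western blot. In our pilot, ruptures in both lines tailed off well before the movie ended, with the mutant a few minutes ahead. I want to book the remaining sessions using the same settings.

Yes, keep that window. A pilot can give the wrong window when E64 is present while the parasites are preparing to exit. The inhibitor can roughly double the wait for vacuole rupture and host membrane poration, and it may blur differences between lines. Yours arrives in the lysis buffer after the last frame, so it cannot have influenced anything you timed. You can proceed as usual.

1. Hold mature schizonts in 1 µM compound 2 for 4–6 hours. Stagger the cultures so that both lines have the same length of arrest.
2. Wash into your usual medium at 37°C and start the clock. Include fluorescent phalloidin if you also want poration times.
3. Keep your fixed four-minute start and film to thirty minutes. Extend this if later preparations are still rupturing near the end.
4. Score host rupture for each cell. For vacuole rupture, look for a sudden loss of contrast as the merozoites become more distinct and mobile. Poration requires fast frames, and if you cannot resolve it, report host rupture as the latest it could have happened.
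5. Enter cells that have already burst in the first frame as rupturing at or before four minutes. Dropping them would make a fast line appear slower.
6. Give the fraction of each line that never ruptures during the movie, and compare timing across independent preparations.
7. If the mutant's egress looks abnormal, confirm that appearance in schizonts that have never been exposed to a PKG inhibitor.

Should you later ask whether the mutant's lead requires cysteine proteases, add a separate arm with E64 on live cells. Its reported effects on timing differ between labs, and support for masking is limited, so check the mutant-minus-control difference under both conditions yourself. Your present question needs no such addition, and you can book the sessions.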